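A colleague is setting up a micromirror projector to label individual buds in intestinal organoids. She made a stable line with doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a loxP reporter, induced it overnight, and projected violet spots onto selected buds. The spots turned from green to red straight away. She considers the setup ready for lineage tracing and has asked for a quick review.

Cre has an anchor on each side here, so release takes two cleavages. In stable inducible cells, this arrangement can change colour without recombining, however precise the projector. Incomplete cleavage is a plausible but unproven explanation. She should build Cre-PhoCl-ERT2-linker-ERT2, keeping Cre full length and its N-terminus free, so that one break removes both anchors. To restrain leak, she should titrate a 24-hour doxycycline pulse from around 50 nM, wash, and illuminate promptly. Tracing can begin once reporter switching at five to six days exceeds that in induced, unlit organoids.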